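How can a sample with little of a substance give a healthy reading for it?

Microbiologists estimate dipicolinic acid in bacterial spores by boiling them and measuring the ultraviolet absorbance of the liquid. Some mutants have almost none, yet read high, because unidentified material absorbs at the same wavelength. Against a buffer blank, a severe defect looks normal.

Chemists quantify metabolites in fecal extracts from the areas of NMR peaks. Those peaks can stand on a broad, variable hump, probably from leftover large molecules. Integration includes the hump, and exaggerates the weakest peaks most.

In both, the sample brings its own extra signal, and the method books it to the target.

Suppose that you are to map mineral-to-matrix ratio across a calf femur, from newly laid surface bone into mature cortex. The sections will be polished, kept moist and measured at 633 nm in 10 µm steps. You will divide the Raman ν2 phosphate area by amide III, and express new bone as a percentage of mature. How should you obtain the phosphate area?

This target also sits in material with a spectrum of its own, and any overlap will be counted with it. Matrix corresponds to the unknown absorber, and new bone to the deficient spore. Simple integration would make it look closer to maturity than it is.

The overlap is an organic shoulder near 393 cm⁻¹, covering about 380–410. Unlike the NMR hump, it can't be treated as baseline, because a line anchored on it slices off real phosphate. Separate it as follows.

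1. Correct for fluorescence. If background remains, anchor a line near 370–378 and 495–505 cm⁻¹.
2. Fit the mean spectrum over 375–500 cm⁻¹ with five non-negative Gaussians. Confine the organic one to 388–397, and start the others at 420, 430, 450 and 460, with limited widths.
3. Fit each spectrum, holding centres and widths near those fitted values.
4. Confirm featureless residuals at 380–410 cm⁻¹, and sum only the four phosphate areas.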